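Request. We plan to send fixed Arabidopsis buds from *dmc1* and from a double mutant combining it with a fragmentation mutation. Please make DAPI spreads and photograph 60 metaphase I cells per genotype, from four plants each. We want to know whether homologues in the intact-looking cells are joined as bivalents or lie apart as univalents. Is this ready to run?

Reply. Selecting intact-looking cells resembles a familiar trap, in which an early sign is credited with a later achievement. Spores that keep a plasmid's resistance marker, for example, may never display its fluorescent tag. Similarly, whole univalents can hide breaks until sisters separate, probably through cohesion, so claims of repair need anaphase II scoring and seed counts against *dmc1*.

Your cells may well carry such breaks. However, you ask only whether homologues are joined, which is directly visible at metaphase I, and a univalent with a hidden break is still a univalent. Send the buds as planned, and we'll count bivalents and univalents in each cell.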